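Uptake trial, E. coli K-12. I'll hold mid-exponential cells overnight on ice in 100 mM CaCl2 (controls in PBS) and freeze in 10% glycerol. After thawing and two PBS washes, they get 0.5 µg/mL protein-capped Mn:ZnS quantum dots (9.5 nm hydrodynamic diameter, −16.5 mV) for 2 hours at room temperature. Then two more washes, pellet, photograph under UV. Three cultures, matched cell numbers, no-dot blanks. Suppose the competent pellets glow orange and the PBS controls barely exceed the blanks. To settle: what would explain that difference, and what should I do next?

Let's follow the dots from the suspension to the pellet. At 9.5 nm they are far too large for porins, and their negative charge discourages binding to lipopolysaccharide, so with intact cells they should leave in the washes. Cold calcium treatment followed by freezing and thawing disrupts the envelope, giving them a way in. The orange emission suggests that they remain intact Mn-doped crystals, since dissolved ions would not glow.

Could they just be stuck outside? The dark PBS controls rule out substantial general sticking, so we would need binding specific to calcium treatment. Calcium bridging could do that, but we wash twice before adding dots and twice afterwards, removing most exchangeable calcium. To explain the whole contrast, the remainder would have to hold dots through all that handling, which seems less likely than entry, though it may contribute.

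We should also ask where that calcium goes. Carryover into PBS can form calcium phosphate, which could collect dots and pellet with the cells. This should be minor if we drain the calcium medium thoroughly, and a cell-free tube with the same carryover will check it.

Our likeliest explanation is that the competence treatment lets dots cross the envelope and be retained, although a pellet cannot tell us which compartment holds them. Next we should image washed cells by optical sectioning with membrane and viability stains, looking for interior signal in living cells rather than rims or extracellular clumps. Comparing spheroplast and periplasmic fractions would then test whether the dots reach the cytoplasm.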